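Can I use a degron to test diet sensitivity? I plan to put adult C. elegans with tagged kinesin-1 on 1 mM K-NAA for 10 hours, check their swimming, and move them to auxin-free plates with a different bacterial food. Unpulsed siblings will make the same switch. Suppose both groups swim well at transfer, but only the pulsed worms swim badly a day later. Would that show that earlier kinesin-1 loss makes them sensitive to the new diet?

Best answer. You are introducing a second treatment while the first may still be taking effect. A process far downstream of a protein can run on for hours without it, possibly using what was delivered beforehand. If the protein is also slow to come back, the eventual failure lands in the next phase of the experiment and gets attributed to whatever changed then.

Adult swimming takes about 14 hours to decline under kinesin-1 depletion, and the protein is only partly restored a day after your pulse. You should expect this result with no change of food at all. Your unpulsed siblings can't reveal that, and normal crawling wouldn't reassure you either, since it recovers while swimming worsens.

So no, because good swimming at removal doesn't mean that the pulse has spared it. Map swimming onset in your own adults over about 1 to 24 hours on auxin, staggering starts to keep testing ages equal. Then run pulsed and unpulsed worms on both foods, measuring swimming and kinesin-1 at transfer and 24 and 48 hours later. Claim a diet interaction only if the gap between pulsed and unpulsed worms differs between foods, over and above the delayed decline that the pulse causes by itself.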